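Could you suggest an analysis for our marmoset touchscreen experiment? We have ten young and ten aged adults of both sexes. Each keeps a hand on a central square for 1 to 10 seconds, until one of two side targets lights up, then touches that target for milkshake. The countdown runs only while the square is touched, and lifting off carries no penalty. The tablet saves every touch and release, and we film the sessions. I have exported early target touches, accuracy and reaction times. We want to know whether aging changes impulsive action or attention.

Go back to the full touch log, because your export omits occasions when a marmoset lifts its hand and puts it back. These canceled responses take little effort and can be several times as common as early target touches. An age difference could lie mostly there.

1. Classify every release before the cue. A quick return to the square without touching a target is a premature initiation. An early target touch is a false alarm. Make both main outcomes.

2. With ages hidden, plot release durations and set cutoffs for screen dropouts and prolonged disengagement. Check them against your films so that real, brief lifts survive.

3. Remove any correction trials, then divide each animal's counts by its remaining trials. Count every event, even when one trial contains several.

4. Fix a boundary between short and long holds before comparing ages. Four seconds is a reasonable candidate. Plot both rates against scheduled hold and analyze the categories separately, since easy trials can dilute a difference.

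5. Model age, hold category and their interaction, accounting for sex and repeated measures. See whether a few extreme animals drive the result. Compare completed trials and mean reaction times for signs of learning, motivational or motor differences.

6. For attention, calculate reaction-time skewness per animal and hold category: n × Σ(x − mean)³ / [(n − 1)(n − 2)s³]. Here x is a reaction time, n is the trial count and s is the sample standard deviation. Errors may be too rare to reveal lapses. Make sure high skewness reflects more than one slow trial.

Report both rates, whichever way they fall. Similar false-alarm rates alone show only that completed responses did not detectably differ. The evidence for initiations comes from rats and does not guarantee greater sensitivity, so compare both effect estimates in your animals. Measure activity independently if you need to distinguish impulsivity from restlessness.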